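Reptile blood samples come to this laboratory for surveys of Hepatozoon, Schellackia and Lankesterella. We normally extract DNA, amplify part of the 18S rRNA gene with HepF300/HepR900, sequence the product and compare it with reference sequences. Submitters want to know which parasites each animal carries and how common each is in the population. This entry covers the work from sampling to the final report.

The essential rule is that a Schellackia or Lankesterella sequence leaves Hepatozoon status open. Our primers were designed for Hepatozoon but favor these eimeriorinids when both are present, so a doubly infected animal can yield a flawless single trace.

1. Request blood and a smear from each animal. Tail tips reveal fewer infections. Either salt or kit extraction is suitable for blood.

2. Log each eimeriorinid read as that genus present and Hepatozoon undetermined. Calling it a single infection would lose any Hepatozoon behind it.

3. Retest these animals with the hemogregarine-specific HEMO primers or melt-curve qPCR. Gamonts on the smear also prove hemogregarine infection. Enter "not detected" only after a negative independent molecular test, because microscopy overlooks light infections.

4. For qPCR, bring extracts to one concentration, such as 10 ng/µl, and include plasmid standards from 5 to 500,000 copies. Place the cutoff where replicates start to differ by more than one cycle, since later signals are unreliable.

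5. Inspect melt curves for a second peak and sequence to confirm it. Mixed infections may add one roughly 1–2.5°C above the Hepatozoon peak, but temperatures depend on the assay, so calibrate with controls. Leave mixed samples out of intensity estimates because both products fluoresce. To separate close Hepatozoon haplotypes, sequence a more variable fragment.

6. Extend qPCR to the whole batch when possible. Conventional PCR and smears can miss a substantial share of infections simply because they are light.

7. Compare methods for each parasite and accept any verified positive. Every method misses some eimeriorinids, so finding only Hepatozoon does not rule them out.

8. Report detected prevalence from P/N to (P + U)/N, for P positive and U unresolved among N animals. This keeps open cases visible.

9. Test known mixtures for projects centered on co-infection. The evidence for masking is slight, and other primers may behave differently.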